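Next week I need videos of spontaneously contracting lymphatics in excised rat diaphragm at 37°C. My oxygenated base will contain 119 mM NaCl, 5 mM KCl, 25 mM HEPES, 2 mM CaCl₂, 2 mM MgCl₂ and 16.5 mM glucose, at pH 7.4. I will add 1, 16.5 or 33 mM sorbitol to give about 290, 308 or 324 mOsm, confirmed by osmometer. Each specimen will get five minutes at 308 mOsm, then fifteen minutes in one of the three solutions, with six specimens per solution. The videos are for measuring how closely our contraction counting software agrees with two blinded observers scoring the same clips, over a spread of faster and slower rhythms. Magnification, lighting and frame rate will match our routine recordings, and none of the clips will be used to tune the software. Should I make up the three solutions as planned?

The salts, HEPES and glucose add up to about 302 mOsm if they behave ideally. Allowing for real salt behaviour and the alkali used to set the pH brings that to roughly 290, so my sorbitol additions should land near their targets, and the osmometer will catch any discrepancy. Sorbitol enters cells slowly and leaves the bath's ion concentrations essentially unchanged. Shifts of five or six percent for fifteen minutes, in warm oxygenated buffer, are unlikely to injure the tissue.

I am less sure what the rhythms will do. Swelling in the dilute solution could depolarise lymphatic muscle through chloride channels and quicken it, but swelling can also open potassium channels and prompt cells to recover their volume. Any acceleration might therefore fade or even reverse within fifteen minutes, so I cannot assume that 290 mOsm will give the fastest clips. That would matter if I were measuring the effect of osmolarity. Here, though, the software and the observers count the same contractions in the same clip, and a vessel that slows unexpectedly provides just as valid a comparison.

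What would hurt is ending up with nearly identical rates, or mostly motionless vessels. Eighteen specimens should differ appreciably in their spontaneous rhythms, and even temporary responses to the solutions will add variety. The concentrated solution may slow some vessels or pause them, but it goes on only six specimens, and a few quiet clips usefully test whether the software counts contractions that never happened.

Could the solutions change the images enough to make the test unfair? Such small osmotic steps should barely alter contrast, and the magnification, lighting and frame rate are those we routinely use. Nor will agreement be flattered by tuning on these clips or by observers knowing the software's answer.

I am fairly confident of getting a useful spread of rhythms, even though I would not bet on the order of the three groups. I will make up the three solutions as planned.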